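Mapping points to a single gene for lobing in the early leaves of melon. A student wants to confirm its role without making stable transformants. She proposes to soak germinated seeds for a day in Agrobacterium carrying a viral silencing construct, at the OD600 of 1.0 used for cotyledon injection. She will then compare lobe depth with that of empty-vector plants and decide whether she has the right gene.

Would unchanged leaves rule the gene out?

No, because few plants might be silenced. In one-day bottle gourd soaks, a phytoene desaturase marker bleaches about a quarter at 1.0, versus nine tenths at 0.4.

Is 0.4 therefore best for melon?

Not necessarily, since melon's optimum remains unsettled.

What should she do first?

She should soak about 30 seeds each at 0.2, 0.4 and 1.0 with that marker, include an empty-vector control, and score three weeks after sowing. She should adopt whichever density bleaches most plants per seed treated, keeping 0.4 if all work well.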